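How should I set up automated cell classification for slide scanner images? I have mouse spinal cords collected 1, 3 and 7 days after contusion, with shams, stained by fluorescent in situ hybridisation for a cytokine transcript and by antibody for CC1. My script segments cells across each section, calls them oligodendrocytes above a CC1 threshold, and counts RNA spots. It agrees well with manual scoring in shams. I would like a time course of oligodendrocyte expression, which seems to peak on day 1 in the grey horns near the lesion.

The standard approach is to tune a CC1 threshold on controls and apply it everywhere, but that assumes injury leaves the marker's specificity intact. By 24 hours after contusion, grey matter neurons near the lesion can turn CC1-positive. Your script could perform well in shams and injured white matter while filing neuronal transcripts under oligodendrocytes exactly where your peak lies. Manual CC1 scoring would make the same mistake, and an IgG control would miss it.

The main fix is to give the classifier independent evidence of lineage.

1. Annotate grey and white matter as separate regions, and compare sections at equal distances from the epicenter.
2. Run NeuN together with CC1 and your probe. At each time point, compare injured and sham overlap within single cells to estimate f, the neuronal share of CC1-positive cells. Check that your masks do not merge neurons with adjacent glia.
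3. Review large cells with big, pale nuclei by eye. Injured neurons can lose NeuN signal, so never let NeuN-negative default to glial.
4. Add SOX10, and make nuclear SOX10 plus CC1 the rule for grey matter oligodendrocytes. Export transcript-positive rates per mouse for that class and for neurons.
5. Replot the time course and see whether the peak survives. A white matter peak would support oligodendrocyte expression there, without settling what the cells in the horns are.

Your current curve shows f × N + (1 − f) × O, with N and O being the positive rates in labelled neurons and real oligodendrocytes. A changing f can create a peak even if O is flat.

Support for this labelling is sparse and qualitative, and its duration is not established, so check days 3 and 7 as well. Your oligodendrocytes may truly respond. If you cannot restain, present the oligodendrocyte curve for white matter only, and say that the grey matter signal lies in unidentified cells that may be neurons.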